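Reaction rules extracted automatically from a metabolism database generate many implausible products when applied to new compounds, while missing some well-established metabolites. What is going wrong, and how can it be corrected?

The usual culprit is faulty atom mapping or multistep database entries, which yield nonsense rules while losing real ones. Check these in order:

1. Inspect the source reactions behind the worst rules. Standardise the structures, remap them, and keep only single steps. Where records omit co-reactants, prefer maximum common substructure alignment or LocalMapper to RXNMapper, which can invent bond changes, probably by mapping existing atoms onto added ones.
2. Check the context around each reaction centre. Too little fires everywhere and too much misses analogues, so start at one or two bonds and preserve key functional groups.
3. Score each rule by observed products over total matches, pruning poor performers and ranking the rest.
4. Trace the missing metabolites. Add absent rules by hand, and allow two generations for sequential products.

Reapplying each rule to its own substrate quickly exposes extraction bugs, though a mismapped rule can still pass. If cleanup stalls, use curated rules such as SyGMa's, ranked with a site-of-metabolism model.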